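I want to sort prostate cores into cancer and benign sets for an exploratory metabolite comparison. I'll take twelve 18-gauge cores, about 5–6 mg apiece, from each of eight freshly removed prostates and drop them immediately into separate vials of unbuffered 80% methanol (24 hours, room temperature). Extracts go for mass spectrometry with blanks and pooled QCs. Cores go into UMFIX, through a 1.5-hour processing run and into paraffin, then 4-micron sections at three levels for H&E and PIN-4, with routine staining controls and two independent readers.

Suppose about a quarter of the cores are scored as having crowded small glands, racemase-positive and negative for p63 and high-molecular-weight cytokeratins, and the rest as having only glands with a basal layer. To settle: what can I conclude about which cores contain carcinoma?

The main question is what a day in methanol does besides extracting metabolites. It dehydrates tissue, removes some lipid and precipitates protein, so it is also a fixative, and it penetrates a core about a millimetre wide quickly. The 20% water and lack of buffer therefore leave little opportunity for autolysis. UMFIX continues the alcohol fixation, a short processing run suits such thin tissue, and warm paraffin is routine. Some shrinkage and altered nuclear detail are likely, but these would not turn benign glands into crowded small ones.

Antigen loss would matter if it erased basal staining, particularly since formalin-fixed controls would not reveal it. However, keratins generally survive alcohol well, and the supposed result supplies its own check: basal cells stain in identically treated benign cores. An artefact would have to remove both basal markers selectively from architecturally abnormal glands while sparing racemase. That is implausible, especially where neighbouring benign glands stain in the same section.

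Sampling is a more real limit. Three 4-micron levels show only a small fraction of each core, whereas the extract represents all of it. A small focus could be missed, although tumour abundant enough to dominate an extract would usually be seen.

The roughly 24 cores with crowded, racemase-positive glands lacking basal cells can therefore be classed as containing carcinoma, given the readers' agreement on H&E. The remainder can be classed as benign at the levels examined. The sorting is suitable for the exploratory comparison, with tumour percentage recorded and any high-grade PIN or intraductal lesion, which retains basal cells, flagged separately.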